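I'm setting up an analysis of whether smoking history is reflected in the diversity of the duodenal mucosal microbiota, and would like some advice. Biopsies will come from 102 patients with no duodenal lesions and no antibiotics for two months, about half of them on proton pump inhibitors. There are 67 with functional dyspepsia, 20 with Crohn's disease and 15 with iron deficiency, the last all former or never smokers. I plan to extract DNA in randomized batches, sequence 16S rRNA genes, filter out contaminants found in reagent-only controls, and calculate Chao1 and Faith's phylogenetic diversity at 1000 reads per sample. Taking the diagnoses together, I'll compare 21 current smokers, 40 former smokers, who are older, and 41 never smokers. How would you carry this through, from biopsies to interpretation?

Pool the diagnoses as planned, make current versus never smokers your primary comparison, and estimate the difference by regression with diagnosis, age, sex, body mass index and proton pump inhibitor use included. This can reveal a substantial association with smoking, though it could miss a subtle one.

Take biopsies from the same duodenal site with sterile forceps and freeze them promptly. Extract with bead beating in your randomized batches, carrying blanks through sequencing. Remove contaminant and host sequences before rarefying, and record how many samples each group loses. At 1000 reads, you are comparing the commoner taxa. Chao1 depends on singletons, so favour Faith's diversity if your denoiser discards them.

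Could the patient mix create a smoking difference? A factor must both affect diversity and be unevenly distributed, and the bias is roughly the product of the two. Iron deficiency accounts for 15 of your 81 former and never smokers and none of the current smokers. Even if it shifted diversity by a full standard deviation, it would move that comparison by only about 0.2. A 20-percentage-point imbalance in acid suppression or Crohn's disease, with an equally large effect, would do the same. By comparison, 21 versus 41 patients gives good power only for differences of roughly 0.75 standard deviations. Several strong imbalances would have to line up to produce that, and these are recorded variables that the model can handle. Age bears mainly on the former smokers, so rely on their adjusted estimate.

Report both metrics with confidence intervals, and show the same comparison within the 67 dyspepsia patients, expecting wider intervals. A clear adjusted difference means that smoking history is associated with duodenal diversity in these patients. A similar shift in former smokers would be consistent with persistence after quitting, while a null result would leave modest effects open.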